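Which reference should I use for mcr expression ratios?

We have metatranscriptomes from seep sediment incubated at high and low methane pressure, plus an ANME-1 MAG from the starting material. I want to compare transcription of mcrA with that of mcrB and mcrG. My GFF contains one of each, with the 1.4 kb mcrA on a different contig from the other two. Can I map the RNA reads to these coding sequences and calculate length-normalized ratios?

Establish how many mcrA loci you have first. Yours could be a shortened duplicate, which would collect reads from a similar operon copy missing from your GFF and distort the ratios.

Run blastx on the genomic stretch between mcrG and its contig end, against complete ANME-1 McrA, to reveal any uncalled remnant. Also look for XerC/XerD-type integrase genes flanking the annotated copy. Together, these findings imply two probable loci, although the supporting evidence comes solely from MAGs. In that case, recover the full operon with long reads, then count only reads that distinguish the copies, or report their combined signal.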